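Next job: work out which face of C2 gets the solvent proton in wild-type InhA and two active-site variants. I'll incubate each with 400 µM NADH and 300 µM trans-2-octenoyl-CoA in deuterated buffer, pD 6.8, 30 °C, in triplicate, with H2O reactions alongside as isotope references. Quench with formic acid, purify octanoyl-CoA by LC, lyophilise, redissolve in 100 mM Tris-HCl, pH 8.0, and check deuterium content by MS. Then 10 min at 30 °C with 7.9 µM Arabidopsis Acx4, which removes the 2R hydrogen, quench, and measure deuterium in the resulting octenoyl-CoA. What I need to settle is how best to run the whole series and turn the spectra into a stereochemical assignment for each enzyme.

The label enters at C2, while NADH supplies ordinary hydrogen to C3. It should survive acid quenching, LC and lyophilisation, and uncatalysed thioester exchange at pH 8 is negligible over minutes. Exchangeable deuterons on CoA wash out in H2O. Leftover octenoyl-CoA could pass through as unlabelled final product and mimic 2R labelling, but LC should remove it, and the intermediate spectrum would show any carryover.

Acx4 could next exchange the hydrogen that it abstracts with solvent. That is the 2R hydrogen, however, which is lost on oxidation anyway. Distorting the result would require substantial loss or inversion of the 2S hydrogen, which is unlikely for a stereospecific oxidase.

The remaining question is which molecules get left behind. A primary isotope effect slows oxidation of 2R-deuterated substrate, so partial conversion of a mixture would exaggerate the 2S share. However, 7.9 µM oxidase needs only about six turnovers to consume 50 µM substrate. At a rough rate of one or more per second, ten minutes is ample even with a severalfold isotope effect.

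The series can therefore run as planned. Follow each InhA reaction to completion, allowing slower variants more enzyme or time, and quench promptly. Use about 50 µM octanoyl-CoA in the oxidase step, well below dissolved oxygen, and confirm its disappearance in the final spectra. Fit each isotope envelope as unlabelled plus singly deuterated material, using the matching H2O sample to account for natural abundance. For MH+, the pairs are m/z 894/895 before oxidation and 892/893 afterwards. The deuterated fraction after oxidation divided by that before gives the 2S share, and the remainder is 2R. Retention near zero means 2R protonation, near one means 2S, and near half means little facial preference. For example, 90% deuterium before and 9% after gives 90% 2R.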